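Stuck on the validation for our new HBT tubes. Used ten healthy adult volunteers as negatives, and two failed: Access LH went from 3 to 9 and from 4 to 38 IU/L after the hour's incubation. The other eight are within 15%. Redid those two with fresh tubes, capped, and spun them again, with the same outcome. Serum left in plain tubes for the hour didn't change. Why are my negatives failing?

Most likely the tubes themselves are creating the signal. On Access LH, blocking tubes can falsely raise results, leaving most sera nearly unchanged while a minority jump severalfold or more, just as yours did. The probable, though unproven, cause is the blocker's mouse antibodies interacting with the goat anti-mouse complexes on the assay's particles. Your repeats and plain tube controls rule out evaporation, debris and incubation. Unmasking of a real negative interference is possible, but unlikely in two of ten healthy people.

I'd check in this order:

1. Run both sera, untreated and treated, on another manufacturer's LH assay, such as Roche Cobas. If both aliquots read near 3 and 4, allowing for platform bias, the Access rise is an artifact. If they read near 9 and 38, investigate the untreated Access results.
2. Meanwhile, dilute the untreated sera twofold and fourfold, allowing for the low starting values. Linear recovery supports the originals.
3. Incubate zero calibrator in an HBT. Signal implicates the blocker directly, although a clean blank won't exclude a serum-dependent effect.
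4. Try another tube lot with the specified serum volume, usually 500 µL, but expect the rise to persist.

If it does, record the tubes as unsuitable for Access LH and send the data to both manufacturers. Keep both volunteers in the validation, and save their sera for testing alternative blockers. Use a second platform plus dilution for suspected LH interference, and validate the tubes separately for each other analyte.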